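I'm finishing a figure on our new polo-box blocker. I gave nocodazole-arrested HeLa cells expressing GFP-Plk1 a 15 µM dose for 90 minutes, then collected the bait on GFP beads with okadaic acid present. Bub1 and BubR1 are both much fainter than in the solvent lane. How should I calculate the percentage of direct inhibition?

Those bands may exaggerate it. Cdk1-primed partners can fall by a third to over half without being displaced, even under your conditions, probably because Cdk1 activity follows Plk1 down.

Reprobe for self-primed PBIP1/CENP-U. Divide its slow, phosphorylated band by bait, and take 1 − (blocker ratio / solvent ratio), provided that band holds steady in the lysate. Then repeat with a blocker-resistant Plk1 that retains phosphopeptide binding, where any drop reveals indirect or off-target effects. Other groups' experience is mixed, so see whether your Bub1 and BubR1 fade on that mutant too.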